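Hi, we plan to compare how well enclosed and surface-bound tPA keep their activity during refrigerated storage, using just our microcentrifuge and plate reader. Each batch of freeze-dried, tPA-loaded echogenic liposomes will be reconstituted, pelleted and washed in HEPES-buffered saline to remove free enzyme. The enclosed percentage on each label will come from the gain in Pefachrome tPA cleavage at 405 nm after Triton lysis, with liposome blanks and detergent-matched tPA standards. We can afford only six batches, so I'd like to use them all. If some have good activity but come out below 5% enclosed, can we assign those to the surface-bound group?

I need to know what a small gain after Triton actually means. The calculation treats all activity before lysis as external, which works for sealed vesicles that keep substrate away from the enzyme inside. Turbidity and detergent effects on tPA could distort the gain, but the blanks and matched standards cover those. Washing should remove free enzyme, and good activity rules out a simply dead batch.

That leaves the seal. Echogenic liposomes are freeze-dried under conditions that, as I understand it, disrupt the bilayers and help trap air on reconstitution. I can't assume they all reseal, especially after pelleting. Pefachrome tPA is well under a kilodalton, whereas tPA is about 65 kDa, so a defect could admit substrate while retaining enzyme through every wash. Enclosed tPA would then be active before lysis, and Triton would add almost nothing, though results differ between labs on whether this happens in such liposomes. I don't know how leaky these batches will be, but such a batch would look exactly like a surface-bound one.

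Could I tolerate that ambiguity to keep all six? The misclassification would track membrane quality, which could itself affect storage stability. The study might then compare leaky with sealed liposomes, and even one wrong label matters with about three batches per group.

I therefore want a probe closer in size to the enzyme. PAI-1, at about 45 kDa, should inhibit exposed tPA while being largely excluded by defects that retain it. I would treat a small aliquot of each batch with excess PAI-1, wash away the inhibitor, lyse, and compare activity with a mock-treated aliquot. An aliquot lysed before adding inhibitor would show that inhibition can go to completion. This needs only the microcentrifuge and plate reader.

The risk of mislabelling is too great to assign batches from the 5% cutoff alone. I would keep all six, but group them by protection from PAI-1, calling them surface-bound only if nearly all their activity is accessible to it.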